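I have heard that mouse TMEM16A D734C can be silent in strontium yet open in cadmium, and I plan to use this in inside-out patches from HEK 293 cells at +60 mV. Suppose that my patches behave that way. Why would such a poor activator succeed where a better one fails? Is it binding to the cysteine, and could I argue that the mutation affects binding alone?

The introduced cysteine isn't required. D734A and D734R, like D734C, give no current in 10 mM strontium and open robustly in millimolar cadmium. Although wildtype is roughly a thousand times less sensitive to cadmium than to calcium, replacing D734 costs far less sensitivity to cadmium than to calcium or strontium.

The mechanism is unsettled. Cadmium is a softer ion that often manages with about four ligands, where calcium uses six or more, so it may cope better with a missing acidic side chain. It could also act at a separate, low-affinity site. Your recording would not choose between these explanations, and it would not separate faulty binding from faulty gating.

It will tell you whether working channels are there. Perfuse the cytoplasmic face at +60 mV with 10 mM CdCl₂ in 140 mM NaCl and 10 mM HEPES, pH 7.2, with no chelator. If the current washes out and untransfected patches lack it, report that D734C reaches the membrane and opens but has impaired strontium activation, and leave the binding claim out.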